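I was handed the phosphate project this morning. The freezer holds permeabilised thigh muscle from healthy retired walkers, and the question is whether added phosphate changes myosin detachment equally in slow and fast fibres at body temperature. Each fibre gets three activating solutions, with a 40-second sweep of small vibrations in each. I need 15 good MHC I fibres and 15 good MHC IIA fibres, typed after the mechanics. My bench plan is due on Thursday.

My instinct is to triple the fast fibres because they consume ATP so quickly. But ATP demand is a poor guide to survival, which probably depends more on attachment and movement. With secure ends and tiny oscillations, both types should tolerate about three minutes at 37°C, and I should lose roughly one in twenty.

I will therefore clip onto glutaraldehyde-fixed ends, set sarcomeres to 2.65 µm and give one maximal contraction at 15°C. After relaxing and resetting the length, I will warm over 1–2 minutes, rezero force and pre-activate. My solutions need 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Amplitude stays at 0.05% of length, and any fibre that fits badly or drops over 10% in tension is out.

Using 15/(1 − loss), I need 16 per type at 5% loss, or 18 at 12%. Finding slow fibres is the real constraint. At 35% abundance, 15/[0.35 × (1 − loss)] means 46–49 successfully mounted fibres.

Those loss rates may not transfer to my hands, so I will tally rejections by type and solution.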